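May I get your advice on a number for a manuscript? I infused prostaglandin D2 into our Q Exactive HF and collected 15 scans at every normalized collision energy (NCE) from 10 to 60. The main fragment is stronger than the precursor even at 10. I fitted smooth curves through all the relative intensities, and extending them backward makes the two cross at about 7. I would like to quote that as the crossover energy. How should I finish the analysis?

Report the crossover as unresolved. Your extrapolation assumes that lowering the setting keeps making fragmentation gentler, yet on this instrument mediator intensities often stop changing below roughly NCE 18. The reason is not established, but a smooth curve forced through such a shelf can fit badly, and its backward extension has no support.

Your existing scans are enough to check this. Compare 10, 18 and 20 against their scatter, then use the intervening settings to see exactly where change begins. Look lower if 10 and 18 differ, or higher if all three match.

Refit each ion after removing the points below that edge. Plot the residuals against energy and check both ends for runs of the same sign. Show all the measurements in your figure, but draw fitted lines only above the edge. State that the fragment already exceeded the precursor at the lowest available setting.

For your next standard, once the shelf is confirmed, keep just one setting inside it and put the closest spacing immediately above it.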